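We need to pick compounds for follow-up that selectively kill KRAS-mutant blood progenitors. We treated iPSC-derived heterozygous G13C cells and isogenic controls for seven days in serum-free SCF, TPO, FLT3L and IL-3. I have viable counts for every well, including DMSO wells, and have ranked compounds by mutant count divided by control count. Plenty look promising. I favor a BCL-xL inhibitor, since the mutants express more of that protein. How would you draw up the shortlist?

Recalculate the ranking first. With IL-3 present, these mutants can yield fewer cells without any drug, so even an inactive compound can look selective. In SCF plus FLT3L the direction reverses, and mutants cycle and survive better. Findings differ between labs, so check the baseline in your DMSO wells.

1. Divide each treated count by the DMSO count for the same genotype and differentiation.
2. Divide the mutant fraction by the wild-type fraction. Shortlist compounds that stay below one across independent differentiations while largely sparing wild type.
3. Retest dose responses using equal numbers of sorted lineage-negative CD34+CD43+ cells in SCF plus FLT3L, that pair with IL-3, and the full cocktail. Allow extra replicates in lean medium, where poor viability adds noise.
4. Measure Annexin V/7-AAD with dying cells retained, and EdU separately, to distinguish killing from arrest.

Label hits confined to IL-3 cultures as dependent on the medium. Make the BCL-xL inhibitor pass the same tests, because high expression in survivors does not show that the population survives better.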